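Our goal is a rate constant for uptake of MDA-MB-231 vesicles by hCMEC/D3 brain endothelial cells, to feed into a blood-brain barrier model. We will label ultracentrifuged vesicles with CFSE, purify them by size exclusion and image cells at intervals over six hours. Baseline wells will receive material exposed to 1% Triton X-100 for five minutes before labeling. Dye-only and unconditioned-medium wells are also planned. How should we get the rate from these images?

Most people would subtract the Triton curve at each time point and fit what remains. However, ultracentrifuged vesicles from the related 231-Br line still give puncta after this treatment, with no clear decrease in cellular fluorescence, despite low dye and medium controls. Should yours follow suit, subtraction could flatten the curve and give a falsely low rate.

Test the baseline before the time course. Process mock and Triton halves of one preparation identically, and compare their eluates by particle counting, fluorescence and electron microscopy. Image equal volumes on replicate wells with buffer, dye-only and identically processed medium controls.

If the Triton half still fluoresces, try more detergent per particle for longer, then repeat those checks to see whether it made any difference.

Once the labeled particles are gone and the baseline matches dye alone, subtract it and fit the initial slope, normalizing to dose. Otherwise, fit the signal above dye alone, report it as accumulation of cell-associated CFSE-labeled material, and keep it out of the model's vesicle uptake term until you identify its source.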